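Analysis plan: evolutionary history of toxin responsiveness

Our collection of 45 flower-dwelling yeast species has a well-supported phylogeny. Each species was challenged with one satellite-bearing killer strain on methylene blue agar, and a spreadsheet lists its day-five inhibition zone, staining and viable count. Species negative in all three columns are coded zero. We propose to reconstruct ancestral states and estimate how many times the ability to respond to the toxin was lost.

The zeros must be reassessed before reconstruction. Each records an absence of inhibition and killing, yet a surviving species may respond later with a raised white halo enriched in elongated cells. Miscoding it could create a false evolutionary loss.

We will retest species against both the killer and its cured derivative, after verifying loss of satellite double-stranded RNA and killing. A known halo-forming pair will fix the duration. Our fallback, which is untested, is fourteen days with inspection every 48 hours.

Whether or not rings develop, we will sample lawn adjoining both spots and remote from them. The shape score will be elongated cells divided by normal cells, counted in a chamber under a preset criterion, in about ten independent replicates. Halos also present around the derivative will not count, because culture conditions can induce elongation.

Inhibition, death and shape change will be mapped as separate characters, with unexamined morphology coded as missing. The distribution of halo responses across species is unknown. Without retesting, our conclusions will concern only sensitivity to killing or inhibition.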